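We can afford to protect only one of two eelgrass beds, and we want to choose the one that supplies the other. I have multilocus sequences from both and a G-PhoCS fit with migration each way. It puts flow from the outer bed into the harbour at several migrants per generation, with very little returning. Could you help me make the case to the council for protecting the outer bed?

First establish whether you can identify a supplier at all. Above roughly one migrant per generation, G-PhoCS may swap donor and recipient between runs, probably because the beds are almost one genetic population. Run at least three differently seeded chains, computing Nm = migration rate M × recipient θ / 4 for each. Name a source only if they agree and replicated fits to matched simulations correctly distinguish one-way from equal exchange. Otherwise, tell the council that exchange is high but its direction is unknown, and choose using habitat condition, threats and direct dispersal evidence.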